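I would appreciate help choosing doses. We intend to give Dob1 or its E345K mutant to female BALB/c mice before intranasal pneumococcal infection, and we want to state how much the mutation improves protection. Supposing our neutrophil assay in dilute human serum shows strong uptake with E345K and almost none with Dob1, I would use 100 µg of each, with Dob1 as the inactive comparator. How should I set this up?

A quick equal-dose result could lead you to report that the mutation makes an inactive antibody protective. Dob1 is already protective in these mice, and it drives phagocytosis in mouse serum despite its poor showing in dilute human serum. E345K can do better dose for dose, but roughly three times as much Dob1 can protect about as well.

Add a 300 µg Dob1 group to your two 100 µg groups, along with a buffer group. Inject intraperitoneally 3 hours ahead of infection, measure bacteremia at 24 hours, and follow survival for 7 days.

Before choosing group sizes, run dilution series of both antibodies on your challenge strain in human and BALB/c serum. Use 2.5% and one higher concentration, a single preparation of human neutrophils, and controls with no antibody, irrelevant IgG and heat-inactivated serum. Compare raw fluorescence, and allow for a smaller advantage if the curves converge.

Keep the 300 µg group regardless. If it performs like 100 µg of E345K, report an advantage of roughly threefold, without claiming a precise ratio.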